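When you simulate electron thermalization in room-temperature liquid water by classical Monte Carlo tracking, it is tempting to borrow elastic cross sections from amorphous ice and scatter isotropically. This leaves slow electrons, especially below 20 eV, farther from their origin than radiolysis kinetics imply. Results differ between labs, so check the effect in your own code.

The ice data's longer elastic mean free path lengthens the simulated distances. Why ice and liquid data differ is unknown. Missing trapping or energy loss could also contribute to the overshoot, and the radiolysis distances are themselves inferred from models.

A constant scaling factor doesn't cure it. Matching radiolysis takes twenty times the ice elastic values, and low and high energies still fit poorly. Liquid-derived elastic mean free paths with their matching angular distributions fit better across the range, so start with those, though expect only partial agreement with radiolysis. Ice inelastic data remain workable.

Convert mean free paths with σ = 1/(nλ), where n is 33.4 molecules per nm³. Without angular data, use the liquid momentum-transfer cross section with isotropic deflection, which fits substantially better than ice data but less well than the full treatment. Below the tabulated range, a workable choice lets elastic values rise toward zero energy while vibrational values peak near 1 eV, a position fitted to photoinjection data.

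Ending tracks by transient anion capture also shortens simulated distances at 5–15 eV, so an overshoot there doesn't identify the faulty input. Such capture in liquid water is an assumption. A workable setting, fitted to radiolysis, divides the gas-phase dissociative attachment cross section by 7 and adds autodetachment with an assumed 1.0 nm ejection length (standard deviation 0.2 nm). The ranking of elastic datasets isn't established after refitting these inputs for each dataset, or for hot water.

To check your code, swap only the elastic data, with capture on and off, and compare three regimes:

- Below 2.5 eV, use photoinjection distances.
- At 8.0–14.1 eV, compare electron–partner separation, including locally ejected electrons, with the radiolysis root-mean-square radius of 6.9–8.3 nm (√3 times the Gaussian spur width).
- Above several hundred eV, use continuous-slowing-down ranges as an approximation.

Matching a benchmark you tuned to is not validation, and inputs tuned around one elastic dataset favour it. If both datasets miss, examine energy loss, capture and how you define distance. If your existing data fit all three regimes, keep them and report the sensitivity. If ice overshoots and liquid data improve the fit, use liquid data.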